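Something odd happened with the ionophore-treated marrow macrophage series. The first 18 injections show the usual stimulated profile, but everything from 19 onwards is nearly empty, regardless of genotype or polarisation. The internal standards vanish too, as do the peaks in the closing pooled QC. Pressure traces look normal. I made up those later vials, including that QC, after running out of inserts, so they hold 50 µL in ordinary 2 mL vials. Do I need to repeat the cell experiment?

Probably not. The needle almost certainly isn't reaching the liquid. In an ordinary 2 mL vial, 50 µL forms a film or ring less than a millimetre deep, while the needle usually stops a few millimetres above the bottom. That explains the missing internal standards and QC, and an empty injection can leave the pressure looking normal. Your extracts should still be in the vials.

Keep them capped, cold and dark, or at −80 °C if you can't run them today. Then do the following:

- Transfer the closing QC to a conical insert, borrowing some if necessary, or to a tapered high-recovery vial. Flick out any bubble at the tip and check that the needle height suits it.
- Inject that QC and a standard. If the peaks return, transfer the rest, first spinning the vials briefly inside 50 mL tubes to collect the liquid.
- If any have lost appreciable volume, dry them gently under nitrogen and redissolve in 50 µL of your usual solvent, adding the methanol portion first to rinse the walls. The internal standards will correct for modest losses.
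- Rerun in random order with blanks, calibrators and QCs. Include the first 18 if enough remains, or at least a few to check that the runs agree.

Avoid topping up the existing vials, since you would need several hundred microlitres and could lose the minor mediators. I wouldn't lower the needle to chase the film either, as you risk damaging it.

If the standard works but the transferred QC is still empty, check what you reconstituted the later samples in and whether they received the extract. If both fail, look for a blocked needle, lost spray or a divert valve stuck on waste.

You would only need new cells if the extracts prove unrecoverable and you have no spare supernatant. Before using the rerun data, compare internal standard areas with the first 18, watching the cysteinyl leukotrienes particularly if you measure them.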